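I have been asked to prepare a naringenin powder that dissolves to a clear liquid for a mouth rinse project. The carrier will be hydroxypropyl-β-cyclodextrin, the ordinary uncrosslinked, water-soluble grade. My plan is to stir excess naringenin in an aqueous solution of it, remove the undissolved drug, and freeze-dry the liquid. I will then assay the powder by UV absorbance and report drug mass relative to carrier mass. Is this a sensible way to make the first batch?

Freeze-drying a supernatant makes me pause, because it is a poor way to load naringenin into nanosponges made by crosslinking this cyclodextrin with carbonate or citrate. With those, soaking in an ethanol solution of the drug and filtering off the polymer gives about ten times the loading. Part of the reason may be that a supernatant holds only the polymer that stays suspended.

My carrier, though, is uncrosslinked and dissolves in water. The cyclodextrin and its complex will both be in the liquid I keep, and the solid I discard will be surplus naringenin. There is no insoluble network to soak and catch on a filter. Water also favours binding in the cavity, so aqueous complexation is the right procedure for this material.

I will stir the mixture away from light until the dissolved drug concentration levels off, filter out the excess solid, and freeze-dry the clear filtrate. Then I will assay a weighed portion and report 100 × drug mass / carrier mass. The first batch goes ahead in water as planned.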